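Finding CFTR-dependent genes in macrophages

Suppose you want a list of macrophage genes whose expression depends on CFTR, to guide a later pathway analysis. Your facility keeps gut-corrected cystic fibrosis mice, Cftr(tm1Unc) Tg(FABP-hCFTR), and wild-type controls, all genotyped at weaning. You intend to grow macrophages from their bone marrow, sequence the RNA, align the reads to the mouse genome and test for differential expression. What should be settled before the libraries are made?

Settle the donors. Marrow-derived macrophages from this strain express the human CFTR transgene despite its intestinal promoter, so an unchanged gene cannot be called CFTR-independent.

Run RT-PCR on DNase-treated RNA from both groups' differentiated macrophages, using primers that recognize mouse and human CFTR, and sequence the products. Human sequence in the knockout, with a blank control lacking reverse transcriptase, demonstrates expression.

For the gene list, first try Cftr-null donors without the transgene. They often die young from intestinal obstruction, so make your first libraries from a small pilot.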